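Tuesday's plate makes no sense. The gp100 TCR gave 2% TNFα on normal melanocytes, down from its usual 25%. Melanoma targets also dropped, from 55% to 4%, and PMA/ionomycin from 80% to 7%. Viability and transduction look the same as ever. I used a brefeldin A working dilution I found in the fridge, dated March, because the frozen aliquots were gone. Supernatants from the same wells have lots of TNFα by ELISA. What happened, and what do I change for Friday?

The old brefeldin A has almost certainly lost activity. Your cells made TNFα but secreted it, which explains the strong ELISA and the loss of staining even with PMA/ionomycin. Tuesday's drop on melanocytes therefore isn't evidence that the TCR has become safer.

For Friday, get fresh brefeldin A, dilute it that day, and use 5 µg/mL, or GolgiPlug at 1:1,000. Add it an hour into the coculture and harvest four to five hours later. Monensin at 2 µM is a fallback, though it traps TNFα less well.

If you can, test PMA/ionomycin beforehand with fresh, old and no brefeldin. Fresh should restore about 80% and lower supernatant TNFα. If staining stays low, replace the permeabilization buffer and antibody. Freeze new DMSO stock in single-use aliquots at −20°C.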